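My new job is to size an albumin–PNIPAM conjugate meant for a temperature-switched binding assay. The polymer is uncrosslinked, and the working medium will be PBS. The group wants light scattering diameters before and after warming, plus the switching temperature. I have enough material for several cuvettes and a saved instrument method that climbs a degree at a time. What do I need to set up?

I should get the size change from a direct jump, reading at 25 °C and then at 60 °C, and log the rate achieved. The saved method would slow the crossing, and slower heating makes protein–PNIPAM particles larger in PBS. I'll use degree steps from 30 to 36 °C in a separate run to find the switch.

Free PNIPAM at 70 °C in PBS aggregates for hours, so I won't wait for a plateau. I'll read promptly at a fixed delay and compare drift with a water control at the same concentration. My report needs the medium, time since heating and size weighting.

Is this sure to work? I can rely on faster heating giving smaller hot particles than slow heating, although they needn't be smaller than the cold conjugate. I can't count on brief cooling to reset the cuvette, since PNIPAM precipitates formed in salt need prolonged cold storage to redissolve. I'll check whether the original distribution returns at 25 °C, and give the jump and the stepped run a cuvette each.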